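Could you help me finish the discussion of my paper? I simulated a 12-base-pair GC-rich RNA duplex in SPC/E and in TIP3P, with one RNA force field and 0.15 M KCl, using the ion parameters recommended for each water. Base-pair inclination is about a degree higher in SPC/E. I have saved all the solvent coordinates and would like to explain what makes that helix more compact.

Most people would first map minor-groove water bridges, but that cannot identify the cause, because your ions changed too. The likely main cause is the K⁺ paired with SPC/E, which binds more at phosphates and in the major groove, even at equal concentration. Rerun each water with the other's ion parameters, keeping box size and ion numbers fixed. In all four setups, measure inclination and count K⁺ within about 3.5 Å of RNA. If both follow the ion set beyond replicate noise, credit the ions. Evidence across duplexes is thin, so check before writing.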